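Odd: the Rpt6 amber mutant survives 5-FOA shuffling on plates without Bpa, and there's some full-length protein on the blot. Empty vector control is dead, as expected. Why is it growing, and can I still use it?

Most likely the amber codon is being read through without Bpa, either because the synthetase charges its tRNA with a natural amino acid or through the cell's own readthrough. A little Rpt6 may be enough for growth, and 5-FOA selects for cells that make enough. The alternative is that the codon reverted or was repaired from the wild-type copy before that plasmid was lost. Your dead empty vector control argues against simple escape from selection.

Sequence the site from a few survivors, and repeat the shuffle without the synthetase/tRNA plasmid. Loss of the TAG means reversion or repair, so start again with fresh transformants. If the TAG is intact and growth needs that plasmid, it is mischarging. Growth without it points to native readthrough or, for a site near the C terminus, a functional truncation.

You can probably still use it if the TAG is intact. Blot cultures grown with and without 1 mM Bpa side by side. A clear increase in full-length protein, plus adducts that need both Bpa and 365 nm light, is good enough for crosslinking, although growth no longer proves that the Bpa-containing protein is functional.

For your next attempt, put Bpa in the 5-FOA plates and later cultures, so you don't select for better readthrough. If Bpa makes little difference on the blot, try a neighbouring site. If your vector is pESC-LEU, also try deleting the leucine tRNA gene upstream of LEU2 and repeating the blot. That gene can reduce Bpa incorporation, though whether it causes readthrough is uncertain.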